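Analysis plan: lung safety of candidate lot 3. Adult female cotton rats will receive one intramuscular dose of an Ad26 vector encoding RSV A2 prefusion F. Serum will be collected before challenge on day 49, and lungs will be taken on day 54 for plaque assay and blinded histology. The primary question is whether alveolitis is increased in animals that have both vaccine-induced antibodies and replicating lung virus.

The natural first choice is A2 challenge at tenfold the usual inoculum. However, nearly every seroconverter would remain protected, and alveolitis would tend to rise even in controls. We will therefore challenge with RSV B Wash 18537 at the standard 10⁵ pfu and concentrate animals at 2×10⁵ to 6×10⁵ vaccine particles, favoring the lower end. Both changes are required, because cross-protection largely prevents breakthrough from 10⁶ particles upward. A pilot will locate the dose at which this lot seroconverts roughly three quarters of animals. Seropositive, infected animals will be analyzed separately.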